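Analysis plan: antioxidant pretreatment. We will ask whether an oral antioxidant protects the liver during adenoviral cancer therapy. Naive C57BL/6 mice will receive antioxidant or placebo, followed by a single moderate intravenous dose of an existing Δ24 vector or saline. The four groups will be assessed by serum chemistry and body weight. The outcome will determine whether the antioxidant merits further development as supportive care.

Protection will be assessed at two primary times, 12 hours and 48–72 hours after injection, in all four groups. The first addresses the enzyme release that tracks capsid-associated death of Kupffer cells, the liver's macrophages. The second addresses injury connected with hepatic viral gene expression, which can be severe. A drug could ease one and leave the other untouched, so a single collection could either overstate or overlook its benefit.

For ALT, AST and LDH at each time, we will apply one-way ANOVA and Tukey's test. We will first establish whether virus raises the marker in placebo animals, then whether antioxidant reduces that rise. Any claim of protection will name the phase concerned. Normal values in both virus groups will mean that protection could not be judged at that time. Particle doses will be matched, and welfare monitored through 72 hours under preset humane endpoints.

Published patterns disagree, and the 12-hour choice rests on sparse BALB/c data. Because C57BL/6 Kupffer cells take up less virus, we will first verify both windows against saline at 6, 12, 24, 48 and 72 hours.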